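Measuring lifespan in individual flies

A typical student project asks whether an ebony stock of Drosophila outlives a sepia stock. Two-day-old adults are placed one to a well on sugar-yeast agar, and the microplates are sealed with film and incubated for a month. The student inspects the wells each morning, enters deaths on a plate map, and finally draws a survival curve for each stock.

Give both stocks new 96-well plates every two or three days, letting the food surface dry before sealing. Although beginners worry about food drying out, the greater danger seems to be water beading on the well walls. Strains tolerate this unequally, so with weekly changes the curves may reflect tolerance of wet housing as much as ageing. Frequent replacement improves survival in sensitive strains, whereas roomier wells bring no benefit and may cost older flies their lives. Condensation remains the suspected cause, so look for stuck flies, and distrust any gap that narrows with more frequent changes.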